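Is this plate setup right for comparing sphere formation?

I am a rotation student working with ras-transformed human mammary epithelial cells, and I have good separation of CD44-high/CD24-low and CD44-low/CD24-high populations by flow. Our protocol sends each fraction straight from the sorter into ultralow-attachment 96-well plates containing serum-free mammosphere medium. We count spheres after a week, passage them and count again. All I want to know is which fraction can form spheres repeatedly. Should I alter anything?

Your setup is right for that question, and you can keep the medium.

The time to worry is when someone uses it to multiply sorted cells on a surface they can stick to. There, the stem-like fraction can throw off epithelial CD44-low/CD24-high cells inside two weeks, and the non-stem fraction dies out. People who need weeks of expansion should use adherent culture in complete medium with 10% serum. Your cells go directly into ultralow-attachment wells, so that stage never occurs. Whether they survive and grow in suspension is the very thing you are measuring.

Run it in the normal way:

1. Gate on live single cells, using the parental line as a reference, and reanalyse a little of each fraction. Aim for purity above 99.5%.
2. Check that both fractions are similarly viable, so that sorting damage is not mistaken for poor sphere formation.
3. Put 5,000 live cells in each well, with replicate wells and the same batch of mammosphere medium throughout.
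4. Leave them for seven days, moving the plates as little as possible. Photograph the wells and count spheres using a size threshold chosen beforehand.
5. Collect each fraction, dissociate it to single cells and reseed in fresh ultralow-attachment wells. Record how many live cells went in.
6. Score again a week later, and repeat the experiment from an independent sort.

You should see the CD44-high/CD24-low cells form spheres in both rounds, while the CD44-low/CD24-high cells manage only tiny aggregates. Poor growth in those wells is no reason to add serum. Bear in mind that cells can clump at this density, so one sphere does not necessarily represent one founding cell.

Labs do get differing results with these fractions, so let your own replicates establish how your line behaves.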